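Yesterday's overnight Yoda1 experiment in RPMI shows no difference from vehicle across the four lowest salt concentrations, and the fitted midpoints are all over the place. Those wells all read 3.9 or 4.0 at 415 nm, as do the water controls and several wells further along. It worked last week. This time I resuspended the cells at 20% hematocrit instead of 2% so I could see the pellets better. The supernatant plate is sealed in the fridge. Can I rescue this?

Yes, very probably. Readings of 3.9 to 4.0 are your reader's ceiling, and ten times more cells released about ten times more hemoglobin. Because the water controls saturated too, every percentage and fitted midpoint is distorted, but the hemoglobin should be fine after a night sealed in the fridge.

- Let the plate reach room temperature, spin it briefly before unsealing, and mix the wells.
- Dilute every well tenfold into a fresh plate, including blanks and water controls, for example 20 µL plus 180 µL water. Read at 415 nm.
- Check that the water controls are below about 1.5 and that a further twofold dilution halves their blanked reading. If not, dilute everything further.
- Recalculate percent lysis and refit using only the new readings.

For a quicker first look, read the original plate at 540 nm, where hemoglobin absorbs roughly ninefold less. Those readings are usable if the water controls fall within the linear range.

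The four lowest salts may still match vehicle because both groups lyse completely there. Look for the Yoda1 shift on the steep part of the curve.

If the cells were also at 20% during the overnight incubation, each had less Yoda1 and glucose available, so repeat at 2% before comparing with last week. V-bottom plates will make those small pellets easier to see.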